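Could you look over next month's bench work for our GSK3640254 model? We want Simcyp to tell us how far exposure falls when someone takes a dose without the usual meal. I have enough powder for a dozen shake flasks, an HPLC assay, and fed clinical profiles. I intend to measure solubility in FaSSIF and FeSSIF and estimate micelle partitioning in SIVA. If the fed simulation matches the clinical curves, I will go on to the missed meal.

Change the media before you spend that powder. Oleic acid cuts this drug's fasted solubility by about half, and your recipes contain none. Coefficients from them put fasted exposure too high, making a missed meal seem less important than it is. Your clinical check would not reveal this, because fed predictions are similar with standard or supplemented media.

1. Make the fasted flasks with 3 mM bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, at pH 6.5.
2. Make the fed flasks with 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL of the same ingredients, near pH 5.
3. Assay dissolved drug after 24 hours at 37 °C.
4. Fit one neutral and one ionized coefficient to both results together, leaving out any standard-media values.
5. Compare the fitted fasted solubility with your HPLC result.

The model will still not reproduce how fed solubility changes with pH. Your question turns on fasted exposure, which it predicts better, so simulate both the usual dose and the missed meal with the new coefficients.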